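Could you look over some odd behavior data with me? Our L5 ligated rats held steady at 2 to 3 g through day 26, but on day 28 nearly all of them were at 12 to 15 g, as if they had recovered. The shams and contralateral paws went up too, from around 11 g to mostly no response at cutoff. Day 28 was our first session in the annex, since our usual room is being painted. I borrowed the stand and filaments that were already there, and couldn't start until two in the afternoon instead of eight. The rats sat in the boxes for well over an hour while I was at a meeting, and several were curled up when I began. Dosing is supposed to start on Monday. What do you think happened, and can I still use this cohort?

My best bet is that the rats were drowsy or asleep, and the cohort is very likely fine. Recovery wouldn't happen across the group in two days, or raise sham and contralateral thresholds too. I'd consider three causes, in this order.

1. The long wait let them fall asleep. Resting rats can ignore filaments they would normally withdraw from, and yours were curled up after more than an hour undisturbed. Return to 8 a.m. and your usual habituation, typically 15 to 20 minutes, and test only when they are awake with all four paws down.
2. The borrowed equipment delivered a different stimulus. Worn filaments can deliver less force than labeled, and different mesh changes posture and paw access. Check both sets on a balance, which takes ten minutes, and bring over your own stand and filaments.
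3. The unfamiliar room caused stress analgesia. This fits less well, since stressed rats tend to freeze and defecate rather than curl up. A couple of habituation sessions in the annex should help.

Retest tomorrow morning in the annex with your own equipment, blinded if possible. If the ligated rats are back near 2 to 3 g and shams near 11 g, get a second baseline before Monday, randomize on those two sessions and go ahead. Keep day 28 in your records, but exclude the whole session as a documented procedural deviation.

If everyone still reads high, habituate for another two or three days or try another quiet room, and delay dosing until two baselines agree. Ligation hypersensitivity usually lasts well beyond this point, so a short delay costs little. If the shams normalize but a few ligated rats stay high, apply your usual inclusion criterion.

Keep the whole dosing study in one room, even if yours reopens midway. Also stagger loading the boxes so that every rat waits equally long, because sleepiness at later time points can look just like analgesia.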